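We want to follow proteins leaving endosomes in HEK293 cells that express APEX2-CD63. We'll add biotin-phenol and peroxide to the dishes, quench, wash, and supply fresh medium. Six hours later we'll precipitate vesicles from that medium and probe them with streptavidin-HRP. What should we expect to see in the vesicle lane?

Reacting in a dish and reading out secreted particles can be a poor combination. Vesicles already floating in medium may acquire no detectable label, probably because of their dilution. But that requires the target proteins to be out in the liquid during the reaction. Yours will be inside cells, and your washes remove the vesicles released earlier. The biotin is attached covalently, so later dilution cannot undo it.

Expect signal to the extent that labelled proteins are exported within six hours, which could be modest. Go ahead on the dish with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then wash and collect the newly secreted vesicles as planned.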